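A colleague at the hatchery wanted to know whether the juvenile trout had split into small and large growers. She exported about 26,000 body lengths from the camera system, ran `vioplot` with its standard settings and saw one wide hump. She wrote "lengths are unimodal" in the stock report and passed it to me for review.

The figure does not support that claim yet. At its defaults, this function can smooth two equally numerous size groups, about 2.5 within-group standard deviations apart, into one hump, even with so many fish. I asked her to run `diptest::dip.test` on unrounded lengths and check `DataVisualizations::MDplot` against a finely divided histogram. A small p-value would outweigh the original picture. If neither test nor plots indicate a split, she should report "no evidence of multimodality", adding how wide a gap they can detect in simulated stocks of the same size.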